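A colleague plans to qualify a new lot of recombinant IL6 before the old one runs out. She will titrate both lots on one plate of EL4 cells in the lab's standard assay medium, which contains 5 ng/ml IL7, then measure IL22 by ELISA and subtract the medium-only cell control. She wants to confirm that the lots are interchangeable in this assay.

IL7 boosts IL6-induced IL22 in EL4 cells without inducing any alone, so subtracting an IL7-only control leaves that boost in the result. This matters when someone wants to credit the remainder to IL6 by itself. Her question, however, is whether two lots perform alike in the very medium in which they will be used. Both meet the same IL7 concentration, and its help is part of the assay being qualified. IL7-free wells would not change her decision. She should proceed as planned and accept the new lot if the curves agree within the usual tolerance.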